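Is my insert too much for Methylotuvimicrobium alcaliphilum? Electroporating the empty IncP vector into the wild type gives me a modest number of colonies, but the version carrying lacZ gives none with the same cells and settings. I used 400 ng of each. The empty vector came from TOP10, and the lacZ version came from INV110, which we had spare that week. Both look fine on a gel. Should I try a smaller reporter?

Keep the reporter for now, because you changed the E. coli host along with the insert. TOP10 adds Dam and Dcm methylation, while INV110 adds neither. In this methanotroph, that difference alone could explain blank plates, and a gel of uncut DNA would not reveal it.

Transform the lacZ plasmid into TOP10 and purify it again. Do not borrow BL21 for this, as it lacks Dcm. Then pulse four samples: 400 ng of the new preparation, 400 ng of the old one, 400 ng of empty vector from TOP10, and no DNA. Recover them identically, initially overnight without antibiotic. Do this about three times, divide each count by 0.4 micrograms and by the fraction plated, and check colonies by PCR.

The host preference is not widely tested, so the old preparation is a useful check. If the new one works, carry on with it. If only the empty vector works, suspect the construct or its preparation.

Should both remain inefficient, the native plasmid may be competing with your IncP backbone. Conjugation would face that too. A cured recipient is worth trying, though its benefit for electroporation is unconfirmed.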